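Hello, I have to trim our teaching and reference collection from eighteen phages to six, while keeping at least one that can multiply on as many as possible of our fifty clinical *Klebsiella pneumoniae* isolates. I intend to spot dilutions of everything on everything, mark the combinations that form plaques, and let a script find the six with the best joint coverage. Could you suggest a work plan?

Some clinical isolates that show just an opaque zone nevertheless amplify phage in liquid, though most don't. Your script could therefore discard a phage with unique hosts. After spotting, give every zone-only combination 24 hours in shaken LB at 37 °C, starting at 0.1 phage per cell. Run each partner alone, plus phage on its propagation strain, and titrate cell-free samples on that strain before and after. Mark repeatable rises separately, since they may not represent growth of the original stock. Calculate coverage with and without them, and let those additional hosts inform which six you keep.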